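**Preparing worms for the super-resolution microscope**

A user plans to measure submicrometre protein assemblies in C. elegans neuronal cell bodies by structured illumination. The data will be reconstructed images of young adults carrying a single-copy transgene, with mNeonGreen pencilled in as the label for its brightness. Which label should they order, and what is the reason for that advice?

1. Order monomeric EYFP, with A206K. Alone it stays diffuse, whereas free mNeonGreen forms foci in some of these cells, strongly when overexpressed and weakly at single copy. The cause is unsettled. They may be solid aggregates, but accumulation in lysosomes hasn't been excluded.
2. Compare any existing mNeonGreen fusion with the tag alone across many cells, matching promoter, expression, neurons and age, because sharper images won't reveal which partner made a spot.
3. Treat its assemblies as possible artefacts until mEYFP or staining of the untagged protein shows them too.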